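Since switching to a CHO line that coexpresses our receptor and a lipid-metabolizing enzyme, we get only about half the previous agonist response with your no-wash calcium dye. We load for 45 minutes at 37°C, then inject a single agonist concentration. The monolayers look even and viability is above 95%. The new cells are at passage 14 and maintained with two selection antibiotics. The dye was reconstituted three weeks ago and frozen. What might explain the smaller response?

The most likely cause is the new cell line, although the dye is easy to check alongside it.

1. Receptor expression may be lower, which is common with coexpression and dual selection. Compare surface levels, try an earlier passage, and plate without antibiotics 24 hours before the assay.
2. The enzyme may be altering signaling by changing membrane lipids or calcium stores, or by degrading your agonist if it is a lipid. Test an enzyme inhibitor or an inactive mutant.
3. Dye loading may be weaker. Reconstituted dye deteriorates with moisture and repeated thawing, and CHO cells export it readily. Use a fresh vial with 2.5 mM fresh probenecid, unless already included, and try 60 minutes.

Run both lines on one plate with old and fresh dye. Include a full agonist curve, 10 to 100 µM ATP to stimulate endogenous P2Y receptors, and 1 to 5 µM ionomycin.

If fresh dye restores the signal, replace the stock. Weak ionomycin responses point to loading, while normal ionomycin with weak ATP points to shared signaling or stores. If both are normal, look at the receptor or agonist, where a shifted curve may simply require a higher dose.

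Compare raw baselines too, since higher resting calcium shrinks the fold response. If the response is smaller but reproducible, with Z′ above 0.5, the assay remains suitable for screening.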